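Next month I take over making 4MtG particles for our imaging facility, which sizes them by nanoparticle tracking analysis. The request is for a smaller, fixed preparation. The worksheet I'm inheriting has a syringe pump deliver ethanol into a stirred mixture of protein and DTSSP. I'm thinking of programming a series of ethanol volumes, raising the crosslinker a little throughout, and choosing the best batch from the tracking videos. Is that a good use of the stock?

That series would spend my protein on a weak variable. The ratio of ethanol to protein solution does little to 4MtG particle size, whereas raising DTSSP during desolvation makes the particles larger. Sizing them by tracking doesn't alter what happens in the vial, so my first change should be to take the crosslinker out of the starting mixture.

I'll set the pump to deliver 4.8 mL of ethanol at 1 mL/min into 1.2 mL of 4MtG at 3.2 mg/mL in DPBS, stirred at 600 rpm at room temperature. After 15 minutes at 15,000 × g, I'll sonicate the pellet into 1 mL of DPBS. That is when I'll add DTSSP to 5 mM, for an hour of stirring at 4 °C. I'll quench for 15 minutes with 30 mM Tris-HCl, pH 7.4, spin cold at 20,000 × g for 30 minutes, and resuspend by sonication.

Tracking gives a number-based distribution, so I'll keep its values separate from conventional light scattering averages. I'll send the facility the late-fixed batch with its tracking distribution and protein recovery.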